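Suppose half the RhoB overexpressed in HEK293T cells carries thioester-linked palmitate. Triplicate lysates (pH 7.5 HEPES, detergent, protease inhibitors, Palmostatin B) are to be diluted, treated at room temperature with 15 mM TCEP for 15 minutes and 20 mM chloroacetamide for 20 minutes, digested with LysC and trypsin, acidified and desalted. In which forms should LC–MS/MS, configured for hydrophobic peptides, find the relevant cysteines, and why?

The misleading outcome would be a clean run in which formerly palmitoylated cysteines appeared carbamidomethylated. That requires loss of palmitate before or during alkylation, which consistent triplicates would not reveal. TCEP is the obvious suspect, but it is a phosphine that reduces disulfides and lacks the thiol through which DTT removes acyl groups. To erase the signal, it would have to cleave most thioesters within about 35 minutes at room temperature and near-neutral pH. Little loss is expected under those conditions. Palmostatin B meanwhile restrains the thioesterases, and chloroacetamide caps free thiols without attacking acylated ones.

Hydrolysis during digestion is a second possibility, and would leave free cysteines or late-alkylated ones. It becomes serious with prolonged, warm, alkaline incubation, but should be only partial near pH 7.5, and acidification then protects the linkage.

Recovery and identification also matter. The palmitoylation sites, Cys189 and Cys192, share a tryptic peptide with Cys193, which in mature RhoB is prenylated and carboxymethylated after removal of the last three residues. This very hydrophobic peptide can be under-recovered during desalting, so strong organic elution is needed, and the search must allow for the processed terminus. Such losses could distort proportions appreciably, but would not change the chemical forms present.

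The relevant cysteines should therefore appear in two main forms: still S-palmitoylated (+238.23 Da per site) where they were acylated, and carbamidomethylated (+57.02 Da) where they were free. The mild reduction and alkylation preserve that distinction. Singly and doubly palmitoylated peptides may both occur and will elute later, with mature Cys193 carrying farnesyl (+204.19 Da) or geranylgeranyl (+272.25 Da) plus the methyl ester (+14.02 Da). Peak areas need not be 1:1, because the forms differ in recovery and ionisation.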